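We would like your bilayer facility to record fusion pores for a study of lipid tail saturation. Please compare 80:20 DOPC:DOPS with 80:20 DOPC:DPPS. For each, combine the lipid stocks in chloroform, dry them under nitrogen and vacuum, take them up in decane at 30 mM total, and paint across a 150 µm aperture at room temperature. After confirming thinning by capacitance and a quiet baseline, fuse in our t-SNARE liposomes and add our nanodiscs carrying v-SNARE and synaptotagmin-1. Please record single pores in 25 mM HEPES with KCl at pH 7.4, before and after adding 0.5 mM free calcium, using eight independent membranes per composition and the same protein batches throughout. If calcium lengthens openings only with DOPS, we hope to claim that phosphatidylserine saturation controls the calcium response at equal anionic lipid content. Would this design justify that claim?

Using the same protein batches removes a major source of variation, and eight independent membranes per composition should keep one unusual bilayer from deciding the outcome. Recording before and after calcium gives each membrane its own reference. Residual decane can affect pore behavior, but it is present in both groups and is a lesser concern than whether both bilayers contain the intended lipids.

Equal anionic content is established only in the chloroform mixture. DOPC and DOPS are fluid at room temperature, whereas hydrated DPPS melts above 50°C, and its tightly packing chains also make it difficult to disperse in cold decane. Some may remain on the vial wall or in aggregates that never enter the film. A painted bilayer also draws its lipid from a surrounding solvent reservoir and need not match that reservoir's composition. Normal capacitance and a quiet baseline offer no reassurance here, since nearly pure DOPC would provide both.

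Such a shortfall could produce exactly the hoped-for result. Calcium-dependent membrane binding by synaptotagmin-1 relies strongly on anionic lipid, so a bilayer depleted of phosphatidylserine could support SNARE pores while responding weakly to calcium. The loss would be attributed to saturation when its cause was reduced charge. Replication would simply repeat the bias. Even DPPS that enters the bilayer may segregate into ordered domains, particularly with calcium, leaving the fluid regions around the pores depleted. That would be a consequence of saturation, but an indirect one.

The extent of any depletion cannot be predicted confidently, yet the claim depends on its being small. As proposed, the design would show a difference between two painting mixtures and would not justify the words "at equal anionic lipid content." The facility should first compare surface potentials of the two painted compositions, for example through nonactin-mediated potassium conductance, with pure DOPC as the neutral reference. Pore recordings should proceed if the charges match, with the eventual interpretation allowing for phase separation.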